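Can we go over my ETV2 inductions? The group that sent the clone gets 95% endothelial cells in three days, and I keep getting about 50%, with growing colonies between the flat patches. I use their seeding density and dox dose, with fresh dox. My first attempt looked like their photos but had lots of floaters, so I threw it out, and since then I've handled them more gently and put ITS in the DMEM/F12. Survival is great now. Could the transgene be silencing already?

My bet is the ITS, because insulin during ETV2 induction can lower purity. It's a strong survival and growth signal for iPSCs, so cells that fail to convert may die in plain DMEM/F12 but grow into colonies with ITS. The floaters in your first attempt were probably the normal loss in unsupplemented medium. Drop the ITS and recover your numbers in endothelial medium after day 3. Silencing is less likely, since the same clone recently matched their photos.

Gentler handling could also contribute if it leaves clumps, whose centers convert poorly. Go back to a true single-cell suspension, with ROCK inhibitor for plating, and rinse off the stem cell medium before induction.

Insulin may not have this effect in every lab, so next time, split one suspension into wells with and without ITS. Expect floaters without it, remove them at daily feeds with fresh dox, and judge by what stays attached. On day 3, stain for CD144 and OCT4, and count endothelial cells per well as well as their percentage. Similar endothelial numbers with fewer OCT4 colonies would mean ITS was just keeping the unwanted cells alive. Ask the other group how much death they normally see, too.

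If colonies persist in both conditions, stain for ETV2 after 24 hours of dox. Negative patches would make silencing plausible, and I'd then thaw an early vial and reselect, if the construct has a resistance marker. Meanwhile, CD31 or CD144 beads can rescue your mixed cultures.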